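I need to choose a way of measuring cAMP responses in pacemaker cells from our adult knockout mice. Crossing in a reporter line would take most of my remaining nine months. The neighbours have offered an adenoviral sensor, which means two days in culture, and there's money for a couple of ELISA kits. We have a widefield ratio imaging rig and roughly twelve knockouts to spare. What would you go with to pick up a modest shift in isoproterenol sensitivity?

I'd take the adenoviral sensor. It gives you a full isoproterenol concentration-response curve from each identified pacemaker cell, which is what you need to detect a modest EC50 shift. An ELISA needs separate material for every dose, and a mouse node provides very little, much of it from other cell types. The main risk is that two days in culture alters the phenotype.

1. Spend the first month on wild types, confirming that cells survive, express and respond. Check that the sensor suits your filters and doesn't saturate with isoproterenol alone, which would distort the EC50.

2. Plate on a small laminin spot and infect that day, starting at an MOI around 100. Culture with 20 µM (S)-nitro-blebbistatin to suppress contraction and preserve shape, and wash it out before imaging at about 40 hours. In BDM, these cells tend to shorten and round up by then. Results vary between labs, so check length and spindle fraction across whole fields at 0 and 40 hours in your pilot. Para-aminoblebbistatin at 10 to 25 µM is a fallback that also avoids ordinary blebbistatin's fluorescence.

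3. Image at about 35°C, applying cumulative half-log steps from 0.1 nM to 1 µM and waiting for each plateau. Make isoproterenol fresh with ascorbate, since oxidation can mimic a sensitivity shift. Finish with 10 µM forskolin plus 100 µM IBMX to find the sensor's ceiling.

4. Run about eight knockouts alongside littermate controls, blinded, aiming for five to ten cells each. Compare log EC50 with the mouse as the replicate. Eight per group detects a difference of about 1.5 between-mouse standard deviations, so your pilot will show whether the expected shift is within reach.

5. Keep four knockouts for failed preps and for measuring the beating rate response in fresh cells, to check that any difference is also present before culture.

If cultures aren't working after six to eight weeks, switch to isoproterenol curves using firing rate in fresh cells or beating rate in isolated atria. These measure cAMP only indirectly, but still answer the sensitivity question. ELISA is better for a large change in total tissue cAMP, and the reporter cross is worth starting only if someone will inherit the project.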